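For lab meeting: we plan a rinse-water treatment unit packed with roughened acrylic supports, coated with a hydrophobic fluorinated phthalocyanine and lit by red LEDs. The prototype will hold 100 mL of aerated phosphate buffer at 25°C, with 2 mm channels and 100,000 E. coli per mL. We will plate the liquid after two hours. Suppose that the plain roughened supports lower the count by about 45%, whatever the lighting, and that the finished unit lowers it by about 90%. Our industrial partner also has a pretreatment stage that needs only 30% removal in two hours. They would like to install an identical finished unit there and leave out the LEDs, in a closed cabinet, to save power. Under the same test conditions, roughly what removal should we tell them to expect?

The tempting figure is 45%, on the reasoning that switching off the LEDs removes the photochemistry and leaves whatever the supports do alone. But that figure belongs to bare acrylic, and your partner would be installing coated acrylic.

Plain acrylic should not kill E. coli, and two hours in aerated phosphate buffer should do them little harm. Since you plate only the liquid, the 45% most plausibly represents cells sticking to the rough surface. That depends on the outermost layer, which is exactly what the coating replaces.

Could the coating preserve or improve that capture? Hydrophobicity can favor bacterial attachment on a fully wetted surface. However, a fluorinated layer has low surface energy, and on a rough support it may trap air in the recesses, keeping cells away from much of the area. It could also fill the crevices that shelter them. Aerated buffer would help trapped air persist for two hours, so I think reduced capture is more likely.

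Could something else make up the difference? Without light there is essentially no singlet oxygen production, and an insoluble phthalocyanine should have little dark toxicity. Channels 2 mm wide are far too large to strain out bacteria. Nor does the 90% result show that capture survives coating, because photochemical killing could account for nearly all of it.

I would tell them to expect little removal, roughly 10 to 20% as a planning figure, and not to count on reaching 30%. That range is a judgment about the surface, since neither of your numbers measures a coated unit in darkness. I am confident that the 45% cannot simply be carried over, but only moderately confident that the true value falls below their target.

Before they commit, run the finished unit in complete darkness alongside plain supports, with replicate plating. If they just need an unlit stage, the uncoated supports are the better candidate, as those already meet the target under your test conditions.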